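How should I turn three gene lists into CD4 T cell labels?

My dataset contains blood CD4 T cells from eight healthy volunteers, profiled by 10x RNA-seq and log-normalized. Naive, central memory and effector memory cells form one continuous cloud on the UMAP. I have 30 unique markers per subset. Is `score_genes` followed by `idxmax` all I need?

That can collapse related subsets into one label, even with unique markers. Binned controls misrepresent highly expressed genes, shifting each list's baseline differently.

Make Adjusted Neighborhood Scoring your default:

1. Order genes by mean expression across everyone's cells, dropping markers within the top 50.
2. Take out the current list's genes and compute rolling averages over 100 genes.
3. Pair each marker with the window nearest its mean.
4. Per cell, compute mean(marker − its window's mean expression).

Now apply `idxmax`, and confirm that each score averages near zero overall.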